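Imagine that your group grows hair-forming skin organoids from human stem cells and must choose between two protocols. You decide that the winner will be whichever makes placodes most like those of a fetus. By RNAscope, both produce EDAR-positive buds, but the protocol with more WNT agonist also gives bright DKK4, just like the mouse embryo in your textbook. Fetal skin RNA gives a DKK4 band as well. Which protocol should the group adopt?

You can't choose until you have stained the human reference, and there you should anticipate no visible DKK4. Fetal placodes express other WNT targets while this one stays around background, for reasons we don't know. That band may reflect a tiny amount of message. Rewarding brightness could therefore favour the less faithful protocol.

Take stage-matched fetal skin and split it three ways. Fix one part at once, and find its placodes with EDAR or SHH. That is your benchmark. Culture the others for about 20 hours, one in vehicle and one with WNT3A at 250 ng/mL and RSPO2 at 500 ng/mL. Culture alone brings up a little DKK4, and the ligands bring up much more. Staining in that last piece is what lets you call the benchmark below detection. Without it, you go back and troubleshoot.

Now compare your protocols against the uncultured tissue using EDAR, FGF20, SHH, BMP2 and LEF1. The fetal evidence is limited and doesn't extend to organoids, so test whether their DKK4 reflects the medium by reducing the agonist and staining again.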